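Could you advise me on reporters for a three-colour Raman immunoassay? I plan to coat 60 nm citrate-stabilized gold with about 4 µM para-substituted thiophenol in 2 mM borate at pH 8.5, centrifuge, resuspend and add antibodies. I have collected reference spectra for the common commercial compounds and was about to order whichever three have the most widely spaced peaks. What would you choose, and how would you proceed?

Order the nitro and cyano compounds, with trifluoromethyl as a provisional third. They have strongly positive Hammett σp values of 0.78, 0.66 and 0.54, and that should be your first filter.

Your colloid relies on negative charge, some of which disappears as thiol pushes citrate off. Electron-withdrawing substituents keep that loss small. Peak spacing alone could lead you to methoxy, hydroxy or amino, which look water-friendly but donate electrons and cause aggregation.

Prepare each tag freshly and separately, carrying uncoated gold through the same steps. Assess them after resuspension, when marginal coatings reveal themselves. Keep those that are red and match the uncoated absorbance near 539 nm, preferring zeta potentials closest to the uncoated value of about −50 mV. Do this even for the favourites, because the trend rests on few compounds.

Then record single-tag spectra. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are readily resolved, but trifluoromethyl may overlap nitro. If it does, move down to chloro (0.23) and repeat both checks.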